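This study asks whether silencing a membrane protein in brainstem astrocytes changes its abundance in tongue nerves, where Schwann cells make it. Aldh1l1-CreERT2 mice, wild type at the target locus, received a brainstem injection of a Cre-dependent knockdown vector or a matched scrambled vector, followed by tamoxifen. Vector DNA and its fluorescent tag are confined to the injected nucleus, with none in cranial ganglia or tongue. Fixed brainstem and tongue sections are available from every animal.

**Rationale.** Aldh1l1-CreERT2 can act in tongue Schwann cells. When a mouse inherits a floxed target gene, lower staining in tongue nerves may therefore reflect deletion within the nerve itself. In this design the endogenous gene has no loxP sites, and the only Cre-dependent construct is confined to the brainstem. Cre in Schwann cells has no target to recombine. Tongue nerves will be treated as genetically intact, and a standard comparison of vector groups is appropriate without mapping peripheral Cre activity.

**Procedure.**

1. Slides will be coded so that the analyst does not know which vector each mouse received. Exclusions for misplaced injections will be decided before tongue images are viewed.
2. Knockdown will be verified by comparing target staining in tagged brainstem astrocytes between groups.
3. Tongue sections from matched levels will be stained for the target and S100. Each batch will contain both groups and a section without primary antibody.
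4. Images will be acquired at fixed settings below saturation, using the same field sampling scheme for all animals.
5. The glial area of each nerve bundle will be outlined in the S100 channel. Local background will be subtracted from mean target intensity within that outline.
6. Bundle values will be averaged to give one observation per mouse.
7. Groups will be compared with a two-sided Welch's t test. The report will show every mouse, the difference in means and its 95% confidence interval.

**Interpretation.** Both groups share the driver, surgery and tamoxifen exposure. A difference in tongue staining will be read as a downstream consequence of the brainstem manipulation, although it will not identify the pathway involved. If no difference is detected, the confidence interval will indicate how large an effect remains compatible with the data.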